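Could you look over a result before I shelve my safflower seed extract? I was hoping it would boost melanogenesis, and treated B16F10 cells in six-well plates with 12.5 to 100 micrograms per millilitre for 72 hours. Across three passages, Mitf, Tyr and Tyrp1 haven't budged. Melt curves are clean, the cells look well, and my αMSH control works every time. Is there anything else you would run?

Flat readings like yours can arise when an extract amplifies a keratinocyte signal that B16F10 cells grown alone never receive. Your control works regardless, because it is that signal. Before shelving anything, titrate αMSH to the highest dose that has no effect alone, trying around 0.2 nM. Repeat your safflower series with and without it, adding both together, and compare the combination with that dose alone at 72 hours. Induction only in combination indicates a potentiator. Keratinocyte co-culture is an alternative, though possibly less sensitive. Evidence is scant on how often this helps, so let the retest decide.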